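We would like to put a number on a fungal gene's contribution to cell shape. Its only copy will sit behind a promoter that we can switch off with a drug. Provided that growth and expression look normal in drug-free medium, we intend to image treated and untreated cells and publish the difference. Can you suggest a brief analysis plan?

Establish first whether untreated cells have normal shape, or your difference could understate the contribution. Defects can coexist with normal growth and expression. This is known for one Candida albicans gene, ARF2, so check yours.

Integrate a copy with its native promoter and terminator into your strain. Image this add-back, your strain and its wild-type parent, with and without drug.

A baseline matching the parent validates your comparison. An unrescued mismatch means checking strain and constructs. If the add-back corrects a mismatch, include it in the gene's contribution and publish both values against wild type.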